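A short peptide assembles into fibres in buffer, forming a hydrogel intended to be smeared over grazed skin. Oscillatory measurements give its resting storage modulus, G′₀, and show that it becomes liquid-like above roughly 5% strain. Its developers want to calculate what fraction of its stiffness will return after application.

Strain equals displacement divided by thickness, so sliding a 1 mm layer just 7 mm imposes 700%. Flow, however, probably requires only that some fibre contacts release. Hence G″ can exceed G′ at 100% while a repairable network survives, and good healing there cannot predict healing after smearing.

It follows that recovery must be measured against amplitude. Shear separate fresh samples at 100% and 700% for 10 minutes, probe at a linear strain for 50, and compute 100 × recovered G′ / G′₀. Favour the severe value, after excluding slip. Evidence across materials is sparse, so this pair is your check.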